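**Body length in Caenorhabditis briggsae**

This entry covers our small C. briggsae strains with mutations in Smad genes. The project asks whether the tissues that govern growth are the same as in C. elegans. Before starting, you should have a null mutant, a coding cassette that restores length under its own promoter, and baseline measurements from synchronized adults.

1. Drive hypodermal expression with elt-3 first, because rol-6 and dpy-7 promoters can function in that tissue without giving Smad rescue.
2. Compare pharyngeal drivers with and without any hypodermal construct that fails, because it may add considerable length in combination.
3. Score several lines against their non-transgenic siblings, because arrays vary. Extra gain from the combination suggests a hypodermal contribution.
4. Verify expression and compare elt-3 with a collagen promoter yourself, because this advice comes from C. elegans, where reports already disagree.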